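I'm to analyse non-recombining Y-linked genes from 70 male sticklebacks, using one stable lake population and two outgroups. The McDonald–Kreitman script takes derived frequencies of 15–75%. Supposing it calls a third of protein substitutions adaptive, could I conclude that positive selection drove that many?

The script calibrates on whatever survives a filter, and filters mislead when they preferentially remove informative material. Spinning free dye-labelled cargo away from vesicles can make a good carrier seem dead, probably by losing the vesicles.

My missing material would be variants above 75%, which reveal sweeps fixing mildly harmful passengers. I'd be calling those passengers adaptive. That happens in linked simulations; for fish I can only suspect it.

So I'll establish the regime first. If the non-synonymous to synonymous ratio is clearly greater below 15% than in the middle, my positive estimate suggests hitchhiking, and I'll restore all unfixed high-frequency variants. Equal ratios with a high-frequency non-synonymous excess would suggest clonal interference, favouring 15–75%. Under dominant background selection, I'd distrust both. I'll report the two estimates together.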